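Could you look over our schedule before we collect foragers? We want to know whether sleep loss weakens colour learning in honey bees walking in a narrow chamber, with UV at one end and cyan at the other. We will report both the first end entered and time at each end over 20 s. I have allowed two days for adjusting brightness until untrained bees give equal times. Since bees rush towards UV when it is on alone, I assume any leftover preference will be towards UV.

Allow for the opposite in first entries. Fast approach to a lone light does not predict choice between two. UV tends to keep confined bees longer, so reaching equal times usually means dimming it until a minority, perhaps a third, go there first. That estimate is uncertain for cyan and your chamber, so I would proceed as follows.

1. Name one primary readout now and keep every trial at 20 s. One ratio may not balance both measures.
2. Light each end alone and record what fraction of entrants leave. Unequal fractions predict a conflict.
3. Test a series of ratios. Against log ratio, fit both the UV-first fraction and the time index, (UV time − cyan time)/(their sum). Use 0.5 if entry is primary, or zero if time is.
4. Validate on new foragers, with the confidence interval inside limits agreed in advance. Inspect second-by-second occupancy for curves that diverge and cross.
5. If the balance points differ, stop adjusting. Try blue with green, or measure learning against control first entries and time courses.
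6. Give rested and sleep-deprived bees their own controls, with the same light exposure as in training.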